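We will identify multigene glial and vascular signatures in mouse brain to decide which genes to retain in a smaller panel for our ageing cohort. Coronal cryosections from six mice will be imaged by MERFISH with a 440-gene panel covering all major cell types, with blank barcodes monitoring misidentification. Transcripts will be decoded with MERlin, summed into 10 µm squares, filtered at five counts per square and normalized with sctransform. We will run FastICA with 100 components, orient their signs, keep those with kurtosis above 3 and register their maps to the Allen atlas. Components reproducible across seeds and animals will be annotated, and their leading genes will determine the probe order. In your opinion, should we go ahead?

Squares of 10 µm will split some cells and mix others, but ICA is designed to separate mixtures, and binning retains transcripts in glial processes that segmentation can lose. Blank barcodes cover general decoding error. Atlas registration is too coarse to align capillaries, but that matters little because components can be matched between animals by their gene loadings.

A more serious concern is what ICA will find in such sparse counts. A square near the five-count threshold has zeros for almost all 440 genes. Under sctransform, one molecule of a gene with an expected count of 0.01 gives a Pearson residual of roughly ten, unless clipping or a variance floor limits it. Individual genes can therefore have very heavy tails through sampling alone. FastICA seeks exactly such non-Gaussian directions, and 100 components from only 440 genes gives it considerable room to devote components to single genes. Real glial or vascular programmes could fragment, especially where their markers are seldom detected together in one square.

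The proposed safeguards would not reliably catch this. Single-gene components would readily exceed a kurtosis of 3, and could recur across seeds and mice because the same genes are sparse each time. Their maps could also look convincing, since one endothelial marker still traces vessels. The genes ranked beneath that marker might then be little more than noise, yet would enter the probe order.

Which step creates the sparsity? It is the 10 µm grid, which divides the transcripts into cell fragments. Fitting fewer components would add no counts to a square and could leave distinct signals merged, while discarding single-gene components would not recover the lost signatures. Wider squares address the cause. At 40 µm, each covers sixteen times the area, giving markers far more chance to vary together, and ICA can still unmix the cell types that share it.

The imaging can proceed, but the bin width should change before probes are chosen. Rebin the same transcripts at 20, 30, 40 and 60 µm alongside the original grid, and count contributors per component as genes with an absolute loading z-score of at least 3. Use a width comfortably above the rise in single-gene components, provisionally 40 µm, that still yields distinct multigene glial and vascular signatures.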